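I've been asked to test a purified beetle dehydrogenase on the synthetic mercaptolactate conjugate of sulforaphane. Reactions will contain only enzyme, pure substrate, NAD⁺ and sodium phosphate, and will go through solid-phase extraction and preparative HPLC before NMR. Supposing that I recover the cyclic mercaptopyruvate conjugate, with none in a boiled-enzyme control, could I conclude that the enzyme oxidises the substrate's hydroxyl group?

Oxidation by air comes to mind first, but that would also show in the boiled control.

I would be naming a reaction from whatever survives a long workup, during which an initial product can decay into a different one. This very conjugate can arise that way from fecal extracts: a 4-amino analogue, a dalton lighter and still holding cysteine's nitrogen, converts during purification and gives a false impression of transamination.

That route needs the amino group, though. Mercaptolactate has a hydroxyl where cysteine has its amine, and my buffer supplies no ammonia, so I have no source of the analogue. Nitrogen tracing would have nothing to trace. I'll purify as planned and read that result as oxidation of the hydroxyl group, followed by ring closure.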